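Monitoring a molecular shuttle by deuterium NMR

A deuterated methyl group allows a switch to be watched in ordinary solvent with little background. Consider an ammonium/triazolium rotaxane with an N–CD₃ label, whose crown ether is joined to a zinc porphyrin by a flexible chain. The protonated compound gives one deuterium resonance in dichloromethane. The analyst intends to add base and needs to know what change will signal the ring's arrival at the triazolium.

Deuterium and proton shifts are nearly identical in ppm, so the label behaves like an N–CH₃ group. For this compound, expect it to move downfield by approximately 0.6 ppm.

Undecorated shuttles suggest the opposite because their methyl simply gains shielding from the incoming crown. A tethered porphyrin changes the starting point. Electrostatic attraction and π-stacking are thought to draw the dication into a tight fold, where the porphyrin shields the triazolium before the ring ever arrives. Deprotonation relaxes this arrangement, and the net result is deshielding.

A lone resonance should be calibrated before it is trusted. Take proton spectra of both states and look for changes near +1.5 ppm at the triazolium C–H, +0.7 ppm at the adjoining CH₂ and −1.2 ppm at the methylenes around the ammonium. Once these agree, use the downfield deuterium peak to follow switching.

Support for the mechanism is chiefly computational, and the magnitude is approximate. Repeating the experiment without the porphyrin tests its role, as the usual upfield change should return.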